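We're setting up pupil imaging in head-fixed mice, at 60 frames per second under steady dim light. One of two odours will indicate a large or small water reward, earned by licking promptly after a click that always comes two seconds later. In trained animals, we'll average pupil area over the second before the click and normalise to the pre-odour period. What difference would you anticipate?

Consider how little time your effect may have to develop. Where an event can be timed, preparation may be left until it is imminent, and a gradually responding readout will show only the beginnings of a change. Averaging those beginnings with the preceding samples shrinks them further.

Human pupils can show no reward difference in mean size before a predictable target despite a clear difference in dilation speed, probably for this reason. Mice can learn intervals and have slow pupils too, so I suspect that your contrast will be weak, even if the large reward is more motivating. You might then retrain animals that already understand the odours.

I would measure the rate of dilation as well, expecting it to be the more sensitive index. In humans, one fits a line from about 700 ms before the target to 300 ms after. For mice, choose the start from the last upswing in the trace pooled across odours, and finish before click-evoked dilation begins, estimating that from uncued clicks. Fix both limits before comparing rewards, and track licking and running, which also accompany dilation. If mice resemble people here, large-reward slopes should be steeper even where the areas overlap.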